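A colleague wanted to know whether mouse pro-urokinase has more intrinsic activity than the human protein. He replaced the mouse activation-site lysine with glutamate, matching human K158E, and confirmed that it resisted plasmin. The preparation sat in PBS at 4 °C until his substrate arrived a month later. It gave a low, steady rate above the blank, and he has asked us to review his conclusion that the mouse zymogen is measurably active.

The rate could come from enzyme activated during the wait. Human K158E can still be cut after residue 158, apparently by urokinase itself, so plasmin resistance does not guarantee an intact zymogen. That evidence is slim, and its extension to mouse needs checking.

He should remake the protein and add 10 mM benzamidine right after dialysis. For each session, he should exchange one aliquot into inhibitor-free buffer by size exclusion and measure it straight away. Comparing day-zero activity with portions aged with and without benzamidine will show whether activity accumulates and whether the inhibitor prevents it.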